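A lead acetate strip above a bacterial culture can darken further when aminooxyacetate is added, although the drug is supposed to stop hydrogen sulfide production. It probably also disables related enzymes that use up sulfide, leaving more to escape.

A dendrite can similarly admit more calcium after its N-type calcium channels are blocked. Their partner potassium channels lose their trigger, the electrical spike lasts longer, and other channels overcompensate. Both blockers appear to release a brake as well as stopping a source, so subtraction gives the wrong size or even sign.

Exercise.

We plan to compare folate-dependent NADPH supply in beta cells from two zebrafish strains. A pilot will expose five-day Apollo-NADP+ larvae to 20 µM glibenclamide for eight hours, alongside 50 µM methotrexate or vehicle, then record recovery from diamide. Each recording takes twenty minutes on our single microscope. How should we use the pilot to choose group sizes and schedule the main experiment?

Solution. The power calculation inherits a blocker-minus-control difference, and opposing actions can shrink that difference to nothing. Methotrexate stops folate cycling from reducing NADP+, but over eight hours may also stop NAD kinase from making more. Co-treatment abolishes the deficit, so this pilot would suggest enormous groups or an abandoned project. Replication cannot restore the missing effect.

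Redesign the pilot first. Keep eight hours of glibenclamide and confine methotrexate to the final hour. Start fish thirty minutes apart to allow mounting: one stressed at 08:00 receives methotrexate or vehicle at 15:00 and is imaged at 16:00. Use 10 to 15 per group. Base the power calculation on the size and scatter of the plateau shift, anisotropy at twenty minutes minus that at five, because acute methotrexate lowers the plateau without detectably altering half-time.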